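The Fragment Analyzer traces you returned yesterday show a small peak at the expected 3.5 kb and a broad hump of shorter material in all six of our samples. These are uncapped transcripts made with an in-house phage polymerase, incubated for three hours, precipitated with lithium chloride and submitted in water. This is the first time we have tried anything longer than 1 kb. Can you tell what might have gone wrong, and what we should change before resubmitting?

My best bet is RNase from the polymerase prep or template, since long transcripts reveal contamination that short ones survive. Phenol-chloroform extract the linearized template, add RNase inhibitor at 1 U/µL, and shorten the incubation to one hour. Add EDTA in excess of magnesium before any heating.

The next possibility is premature termination. For that, try 30 °C with 5 mM of each NTP and about 25 mM magnesium.

To distinguish them, incubate an intact long RNA for three hours in reaction buffer with polymerase, template or neither, then run a denaturing gel. Smearing identifies the contaminated component, while intact RNA throughout points to termination. If the polymerase is responsible, repurify it on heparin or use a commercial enzyme with its matching promoter.

Resubmit two samples first, frozen in RNase-free water.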